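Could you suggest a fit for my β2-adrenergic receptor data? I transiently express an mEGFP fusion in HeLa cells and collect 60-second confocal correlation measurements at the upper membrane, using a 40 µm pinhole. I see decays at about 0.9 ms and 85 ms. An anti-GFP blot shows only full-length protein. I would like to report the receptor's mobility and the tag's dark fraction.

A hasty fit would exaggerate the dark fraction by calling the 0.9 ms decay blinking. Despite your clean blot, intact receptor on internal membranes can diffuse through the focus on that timescale.

Add a fast 3D diffusion term to your slow 2D term, then multiply their sum by 1 − T + T·exp(−τ/τT). Begin with τT around 8 µs and keep it far below the fast diffusion time. Next, repeat several measurements at 80 µm. If the fast time lengthens, report intracellular diffusion, with T alone as the dark fraction. Otherwise, assign that decay to photophysics.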